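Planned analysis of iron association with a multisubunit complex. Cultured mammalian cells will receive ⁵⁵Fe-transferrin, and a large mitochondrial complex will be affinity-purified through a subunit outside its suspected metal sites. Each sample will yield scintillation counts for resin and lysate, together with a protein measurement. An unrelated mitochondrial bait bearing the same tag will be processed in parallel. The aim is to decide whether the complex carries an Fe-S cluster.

Specificity will be judged by silencing the subunits that ligate each suspected cluster, which can remove signal without altering cellular iron. We will require similar lysate ⁵⁵Fe per milligram, calculate resin counts per milligram of input, and test for a fall toward the unrelated bait, interpreted alongside bait and partner blots.

Flat or increased counts after silencing a core factor such as ISCU2 will not weigh against a cluster, since accumulated mitochondrial iron may copurify. Because laboratories report differing outcomes, a pilot will check lysate iron and control-resin counts under that knockdown.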